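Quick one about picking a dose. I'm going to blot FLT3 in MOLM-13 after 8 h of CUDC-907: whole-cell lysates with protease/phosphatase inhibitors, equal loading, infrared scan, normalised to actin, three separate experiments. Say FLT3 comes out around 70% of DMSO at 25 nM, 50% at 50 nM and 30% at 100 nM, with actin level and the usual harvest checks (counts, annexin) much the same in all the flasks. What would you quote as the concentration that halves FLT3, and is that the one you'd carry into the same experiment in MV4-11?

An actin-normalised blot assumes that you are comparing similarly intact cells with a stable reference protein. A drug that induces apoptosis can break that assumption, since caspases could degrade FLT3 as a by-product of death. To explain a 50–70% loss, though, a large share of the cells would need to be affected. Your similar counts, annexin and actin at 8 hours make that unlikely, even allowing for some caspase activity preceding annexin staining.

The other question is whether MV4-11 is comparable material. Both lines are FLT3-ITD leukaemias, but MOLM-13 retains a wild-type allele and MV4-11 does not, so receptor maturation and turnover may differ. That could shift the curve modestly, and it is a reason to quantify the roughly 130 and 160 kDa bands consistently, but it gives no reason to expect a wholly different dose range.

I would quote about 50 nM as the concentration that halves total FLT3 protein in MOLM-13 at 8 hours, since you measured that point and bracketed it. Yes, I would carry 50 nM into MV4-11, keeping 25 and 100 nM alongside and the same harvest checks, so that the line gets its own halving value.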